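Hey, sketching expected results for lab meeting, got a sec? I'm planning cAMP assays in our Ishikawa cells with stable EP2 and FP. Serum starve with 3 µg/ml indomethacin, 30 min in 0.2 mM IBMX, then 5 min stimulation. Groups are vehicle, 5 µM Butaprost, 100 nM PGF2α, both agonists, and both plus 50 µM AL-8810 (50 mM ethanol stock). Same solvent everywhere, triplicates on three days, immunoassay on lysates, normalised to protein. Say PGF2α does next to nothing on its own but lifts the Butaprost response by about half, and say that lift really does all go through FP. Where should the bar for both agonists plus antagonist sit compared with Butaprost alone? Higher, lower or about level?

Let me follow the cAMP from the receptors onward. Indomethacin suppresses the cells' own prostaglandins, so the added agonists set the input. Butaprost drives EP2, Gs and cyclase, giving a response I'll call 100, and FP activation lifts that to 150.

Does AL-8810 remove that extra input? It is in 500-fold excess over PGF2α, and its affinity is roughly in the range of 0.4 to a few micromolar. That should shift the PGF2α curve by tens of times to about a hundredfold, making 100 nM act like roughly one to a few nanomolar. Most of the lift should go, and there is no serum to soak up the antagonist. AL-8810 is also a weak partial agonist, so cells with plenty of FP could keep a little stimulation. I'd add it during the IBMX step so that it reaches the receptors first.

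Could 50 µM also block EP2 or depress cyclase? That would push the bar below 100, or make an incomplete FP block look complete. However, AL-8810 is reasonably FP-selective, and it would have to compete with a strong dose of Butaprost, so a large loss seems unlikely. Butaprost plus AL-8810 would be a useful extra group to show this. The antagonist brings only 0.1% ethanol, which is matched everywhere.

Once made, cAMP can be degraded, exported or retained. IBMX slows degradation in every group, and little should escape in five minutes, so the lysate captures most of it. Free antagonist mostly leaves with the medium and looks nothing like cAMP to the antibody. Protein per well will hardly change during such a short exposure.

I'd draw the bar about level with Butaprost alone, perhaps a touch higher. With Butaprost at 100 and both agonists at 150, my rough sketch puts it at 100–115.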